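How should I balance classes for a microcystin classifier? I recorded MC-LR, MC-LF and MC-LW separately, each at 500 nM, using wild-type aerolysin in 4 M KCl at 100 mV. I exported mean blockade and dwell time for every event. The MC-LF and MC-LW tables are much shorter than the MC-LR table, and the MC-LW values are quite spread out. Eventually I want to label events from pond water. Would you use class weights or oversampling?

Record the training data again before choosing either. Your loading is ten to twenty times the working values, and your voltage is too low for the two hydrophobic congeners. Aerolysin takes up microcystins efficiently and is slow to let go. Too much analyte gives two-level blockades that often stick, which could explain both the short tables and the spread. A mean taken across two levels is a poor fingerprint, and oversampling would only teach your model that artifact.

Open the original traces and look for steps and long stretches without baseline. Then use 50 nM MC-LR, 50 nM MC-LF and no more than 25 nM MC-LW, all at 160 mV. Redo MC-LR even if it looks fine, since every class needs the same voltage and its overload threshold is not well established.

If events still stick, dilute again. If they are clean but infrequent, keep going until each class has over 500 from at least three pores. Run pond samples under matching conditions, and verify labels by sequential spiking because peaks can shift slightly in natural water.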